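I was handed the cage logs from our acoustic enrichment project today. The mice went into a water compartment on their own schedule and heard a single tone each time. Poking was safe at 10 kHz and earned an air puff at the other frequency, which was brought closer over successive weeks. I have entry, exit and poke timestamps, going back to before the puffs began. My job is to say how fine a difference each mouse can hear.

A row appears in these logs whenever a mouse steps inside, thirsty or not. One that pops in and straight out leaves no poke, and my script would read that as judging the tone dangerous. Enough such rows would swell the false alarms and hand me thresholds that are too high.

So I need durations first. I'll plot the pre-puff visits, with and without pokes, and look for a tight clump of short ones apart from the drinking stays. If it's there, I'll commit to a boundary just past it, with hardly any pokes below. Everything shorter goes, whichever tone played. Long visits without pokes stay.

Then, per mouse and frequency gap, I'll take (pokeless visits + 0.5)/(visits + 1) for each tone over the same days, convert to normal quantiles, and subtract safe from punished. That gives d′, and its crossing of 1 is my threshold.

What bothers me is that a mouse could hear the warning and bolt, and I'd be deleting a correct answer. I'll compare the shares removed for each tone, try neighbouring boundaries, and show the unfiltered thresholds beside the filtered ones.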